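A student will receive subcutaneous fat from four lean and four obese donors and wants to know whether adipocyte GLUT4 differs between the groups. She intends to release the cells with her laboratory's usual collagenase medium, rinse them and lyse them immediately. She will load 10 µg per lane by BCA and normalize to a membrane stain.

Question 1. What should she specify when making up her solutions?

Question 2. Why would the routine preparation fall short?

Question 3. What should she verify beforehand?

Answer 1. She should exclude bovine serum albumin (BSA) throughout, starting with the collagenase medium.

Answer 2. Routine media contain BSA, which lingers despite extra rinsing. It pads the protein total, lowering apparent GLUT4 expression, and can bind antibody at 60–65 kDa, where it passes for the roughly 54 kDa transporter.

Answer 3. She should verify cell recovery, since the expectation that it stays similar has little testing behind it. She can halve one biopsy, add BSA to only one half, and compare yields and anti-BSA blots.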